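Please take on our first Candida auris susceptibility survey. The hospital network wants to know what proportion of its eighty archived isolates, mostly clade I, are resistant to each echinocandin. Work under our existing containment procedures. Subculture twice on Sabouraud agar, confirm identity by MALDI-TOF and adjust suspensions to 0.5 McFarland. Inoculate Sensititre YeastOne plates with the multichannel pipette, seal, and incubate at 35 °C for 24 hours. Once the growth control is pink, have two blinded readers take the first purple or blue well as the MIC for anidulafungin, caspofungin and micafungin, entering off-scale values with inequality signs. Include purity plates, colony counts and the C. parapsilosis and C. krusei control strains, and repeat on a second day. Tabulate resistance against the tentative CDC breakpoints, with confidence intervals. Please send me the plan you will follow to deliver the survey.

Let us follow a yeast cell from the archive into its well. Two subcultures should restore active growth after storage, and MALDI-TOF with purity plates covers mistaken identity. Clumping could distort the inoculum, but it is less typical of clade I, and colony counts should expose large errors. Slow starters could look falsely susceptible, but we read only once the growth control is pink.

Over the next 24 hours, the drug inhibits glucan synthase and the cell responds to wall damage by making more chitin. C. auris can survive this way without a resistant enzyme, particularly in caspofungin. The dye reports metabolism, so damaged survivors may still turn a well pink. If growth returns only at high concentrations, beyond a clearly inhibited well, our first-well rule handles it. If residual metabolism bridges consecutive wells, however, the endpoint moves upward or disappears. With a tentative caspofungin breakpoint of only 2 mg/L, even a modest shift could misclassify many isolates.

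Our controls would probably miss this. Both readers would see the same colour, the response would recur on the second day, and the control species could remain within range. Anidulafungin and micafungin are less prone to the problem, although comparing drugs cannot settle every discrepancy. We need independent evidence that the target has changed, which usually means a mutation in FKS1.

I am fairly confident that the caspofungin readings risk overstating resistance, though I cannot predict by how much. I will follow your culture, containment, reading and repeat procedures with two changes. First, I will sequence FKS1, covering all three hotspots, in every isolate reaching any echinocandin breakpoint. Second, I will report anidulafungin and micafungin as the primary resistance proportions, with confidence intervals, and label the caspofungin proportion as provisional, broken down by genotype. Isolates elevated only for caspofungin and lacking an FKS1 mutation will be listed as unconfirmed, so the network does not abandon a useful drug on colour alone.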